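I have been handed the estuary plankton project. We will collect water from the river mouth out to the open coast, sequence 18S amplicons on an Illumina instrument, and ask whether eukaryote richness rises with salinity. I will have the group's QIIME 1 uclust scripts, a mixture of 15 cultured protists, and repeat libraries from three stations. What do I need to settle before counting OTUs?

My instinct is to trim rare OTUs until the mixture shows 15, but that could cost me real members. With Illumina 16S, uclust plus ChimeraSlayer can leave mocks several-fold too rich after light filtering, and the pipeline bears most of the blame. I cannot assume 18S behaves alike, so the mixture will be my test.

I'll provisionally discard OTUs with one or two reads, then those under 0.005% of the dataset's reads, and look for every protist. If a several-fold excess remains, I'll screen it for chimeras and contamination and rerun with a denoiser to see whether it shrinks.

Only then will I compare higher and lower cutoffs on the mixture and repeat libraries, with salinities hidden. Losing a cultured species means going lower. So does losing recurring sequences that aren't chimeras, contaminants or error variants of abundant ones. Any salinity trend must also survive different cutoffs and rarefying.

I'll budget time for reprocessing and keep the light filter unless the station repeats justify more.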